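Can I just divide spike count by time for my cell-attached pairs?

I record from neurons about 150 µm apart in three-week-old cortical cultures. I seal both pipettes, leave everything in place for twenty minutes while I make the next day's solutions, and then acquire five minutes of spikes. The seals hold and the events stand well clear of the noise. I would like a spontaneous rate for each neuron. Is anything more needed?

Yes, you can just divide. Count each cell's spikes and divide by 300 seconds.

The thing I look for in a protocol like this is how soon acquisition follows the last pipette approach. Outflow and contact stimulate neurons mechanically, and the calcium signal that follows can travel hundreds of micrometers, leaving some surrounding cells easier to fire. Staying in cell-attached mode does not avoid it. Someone who pressed record as soon as the second seal formed could mistake that aftermath for resting activity, and I would tell them to hold off for ten minutes.

Your solution-making already takes twice that long, with both pipettes left alone. The extra excitability fades within five to ten minutes, so it is over before your file begins. You have no reason to trim the traces or repeat the experiment.

Use a consistent detection criterion, inspect some events by eye, and make sure each biphasic waveform is counted once. Report the rates along with your bath temperature and the twenty-minute interval. For statistics, remember that two cells sharing a network are not independent replicates.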